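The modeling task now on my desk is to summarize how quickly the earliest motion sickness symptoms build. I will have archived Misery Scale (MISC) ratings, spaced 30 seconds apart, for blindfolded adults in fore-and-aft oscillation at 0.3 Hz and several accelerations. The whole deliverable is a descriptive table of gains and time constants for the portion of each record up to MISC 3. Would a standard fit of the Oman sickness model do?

I think it will, given what the fit is for. The model would mislead me if I used it to judge how long somebody could safely keep riding. Under constant motion it always settles to a plateau, whereas people in this motion can level off, then report 6 and retch or vomit within half a minute. Anyone running such sessions has to be ready for that.

My table ends at MISC 3 and describes records that already exist. It predicts no later symptoms and decides nobody's stopping time, so that jump has no bearing on it.

I'll feed each acceleration history into the model and minimize the squared differences between its output and the ratings up to the first 3. As with any short record, I'll inspect the residuals and check whether the parameters are well constrained, fixing any that the data cannot determine and saying which they are. Then I'll state the fitted range in the caption and deliver the table from the standard Oman fit.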